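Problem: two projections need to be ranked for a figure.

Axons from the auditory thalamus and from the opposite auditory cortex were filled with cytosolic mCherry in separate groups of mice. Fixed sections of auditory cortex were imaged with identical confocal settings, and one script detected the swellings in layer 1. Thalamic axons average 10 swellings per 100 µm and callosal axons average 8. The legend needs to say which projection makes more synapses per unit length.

The counts come from two different pathways, and identical imaging does not make their swellings equally likely to be synaptic. A fill includes bulges that hold only mitochondria or nothing, and it overlooks synapses on the shaft. Either error could differ enough to reverse this ranking.

**Remedy:** Match a sample of imaged axons from each projection to volume electron microscopy. Determine p, the synaptic share of detected swellings, and s, the share of all presynaptic sites that the script found. Multiply each raw density by its own p / s, carrying uncertainty from both fractions and from sampling mice.

**If you cannot calibrate:** Plot raw varicosity density and state a sensitivity range. With assumed p of 0.6–0.9 and s of 0.75–1, thalamic density spans 6–12 and callosal density spans 4.8–9.6 per 100 µm. The ranking remains open.

**Avoid:** Neither a stricter size threshold nor one published factor settles this. The evidence is sparse and differs by lab, with pathway and method not yet separated, so verify the fractions in your tissue.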